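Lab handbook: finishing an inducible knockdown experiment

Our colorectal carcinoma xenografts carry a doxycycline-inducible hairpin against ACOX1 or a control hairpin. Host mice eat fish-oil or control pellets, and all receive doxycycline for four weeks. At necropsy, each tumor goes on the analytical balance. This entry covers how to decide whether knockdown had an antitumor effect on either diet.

Fish oil combined with ACOX1 suppression may change what a tumor is made of. Fluid, dead tissue and perhaps stroma can replace cancer cells, and the balance weighs them all. Make viable burden the primary endpoint beforehand.

1. Photograph, weigh, halve, drain uniformly and reweigh each tumor, to separate fluid from tissue.
2. Fix and embed gently, then cut at least three evenly spaced, complete cross-sections, because damage is patchy.
3. Stain for pan-keratin, vimentin and nuclei, with neighboring H&E, to distinguish carcinoma, stroma and necrosis.
4. Score whole sections blind at fixed thresholds. This matters most, because attractive fields overrepresent survivors.
5. Accept only non-necrotic, keratin-positive cells with intact nuclei, since debris also stains.
6. Divide their area by all tissue area, omitting skin, tears and cavities. Multiply by drained weight, so that burden reflects both composition and amount.
7. Compare log burden within diets and test the diet-by-knockdown interaction, since responses may differ.

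The supporting evidence is thin and concerns drug inhibition. Check scores manually and record tissue loss in every group.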